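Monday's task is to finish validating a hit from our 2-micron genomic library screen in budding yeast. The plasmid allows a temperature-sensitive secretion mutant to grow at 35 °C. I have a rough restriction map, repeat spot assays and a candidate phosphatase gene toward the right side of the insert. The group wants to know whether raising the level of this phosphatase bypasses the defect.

Normally I would make a C-terminal HA subclone, repeat the rescue and call it dosage suppression. But a library fragment that ends inside the gene gives the protein a vector-encoded tail, and HA is also a tail. Both might suppress while the normal phosphatase does nothing. Empty vector, a western blot and an early stop codon would all miss this.

First I'll sequence both junctions and look for the native start and stop codons. If the frame continues into the vector, I'll translate to the first stop and record what was lost and gained. Even a nearly complete gene counts as a mutant allele.

The construct that matters most comes next. I'll clone the full-length, untagged gene from wild-type genomic DNA into the same vector, with its native promoter and 3′ UTR. Because suppression can vary with the medium, it goes on the same plates as the library plasmid, empty vector and any tagged version. Comparable growth at 35 °C would support ordinary dosage suppression.

If it fails, I'll keep the candidate, rebuild the exact library variant, and also make the full-length protein with an unrelated tail. Their promoter and 3′ UTR must match the untagged clone's.

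Should both rescue, an altered terminus matters but the particular tail does not. Should only the library variant rescue, I'll test its truncation and extension separately. Should the rebuilt variant fail, I'll revisit the rest of the insert and any regulatory sequences it lacks.

Since this is an enzyme, I'll put known inactivating substitutions into a construct that suppresses and into the original plasmid. Lost rescue with preserved protein levels would show that catalysis is required too.

My report will name the exact suppressing allele. There is too little evidence to say how often altered ends explain a hit, and these plates won't distinguish changes in stability, regulation or binding.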